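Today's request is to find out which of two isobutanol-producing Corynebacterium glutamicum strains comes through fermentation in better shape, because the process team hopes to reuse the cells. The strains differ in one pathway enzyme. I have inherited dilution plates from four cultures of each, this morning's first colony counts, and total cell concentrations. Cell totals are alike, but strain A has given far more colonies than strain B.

A colony count includes only those survivors that have had time to become visible. After making a solvent, some cells may need about five days, and one changed enzyme could alter that wait. This morning's numbers therefore mix recovery speed with survival. B might be mostly dead, or it might be slower and considerably more viable than A.

So I won't discard any dilutions. I'll mark today's colonies, keep the plates from drying at room temperature, and mark additions daily for at least five days. Counting ends when neither strain has gained a colony for two days running. I have no firm timing for this species, so the plates will have to tell me.

Then I'll take plates with roughly 30–300 colonies, divide each count by the mL plated times the dilution fraction, and divide again by total cells/mL. The team gets that culturable fraction, with days to plateau in its own column. If the plates have already dried out, I'll repeat the plating before naming a winner.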